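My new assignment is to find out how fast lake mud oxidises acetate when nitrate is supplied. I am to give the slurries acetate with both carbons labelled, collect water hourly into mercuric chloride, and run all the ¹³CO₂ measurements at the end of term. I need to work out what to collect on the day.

Trusting the poison alone would count anything respired during storage as incubation activity. Signs of metabolism sometimes persist in poisoned samples from sucrose-fed seagrass sediment, and I cannot assume lake mud is safer. I'll borrow a precaution that has been used, though never benchmarked against simply poisoning. Besides verifying each dose and its mixing, I'll immediately freeze a companion aliquot at −20 °C every hour from zero and measure its acetate. Wherever inorganic ¹³C above background exceeds twice the molar acetate loss by more than analytical error, I'll discard that vial's result and report it.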